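Living cells respond to being prepared for an experiment, and researchers can mistake that response for ordinary biology. Take astrocytes, the brain's support cells. Two cultured lines with different APOE gene variants give unequal calcium signals in serum. After minutes in saline, the weaker line catches up, probably because it has lost serum lipoproteins. An innocent rinse makes them look alike.

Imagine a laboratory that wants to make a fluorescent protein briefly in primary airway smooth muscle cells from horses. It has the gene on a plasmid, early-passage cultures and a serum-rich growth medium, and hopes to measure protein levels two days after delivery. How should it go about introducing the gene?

The counterpart of the rinse is the arrival of DNA, which cells can treat as evidence of infection. In primary vascular cells, that alarm probably suppresses introduced genes through two enzymes, TBK1 and IKKε. Horse airway cells may do likewise, making successful delivery look like failure.

Serum can be restored to astrocytes, but DNA cannot be left out, so the alarm must be muted. In human endothelial cells, the inhibitor MRT67307 at 5 µM raises expression four- to fivefold in complete medium. The laboratory should test zero to 5 µM, starting with lipid carriers and 2.5 µg DNA per million cells. It should add the drug at delivery, replenish it when the carriers are rinsed off, and remove it at 24 hours. A blot one day later should show whether these cells benefit too.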